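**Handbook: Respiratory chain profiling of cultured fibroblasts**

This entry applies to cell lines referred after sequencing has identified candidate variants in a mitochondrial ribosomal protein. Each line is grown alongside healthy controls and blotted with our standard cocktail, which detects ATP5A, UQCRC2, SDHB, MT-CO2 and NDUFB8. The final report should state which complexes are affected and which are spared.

1. Always add nuclear-encoded COX4, because limited evidence shows that MT-CO2 can look normal despite complex IV deficiency, making combined disease resemble isolated complex I loss.
2. Give COX4 its own membrane, since it migrates near NDUFB8. Never normalize to it, because it may fall.
3. Assay enzyme activities whatever the bands show, since activity below our reference range defines deficiency.
4. Record complex IV as spared only with normal activity and several normal subunits. Normal MT-CO2 alone leaves it undetermined.
5. Never cite preserved MT-CO2 against a variant, because it occurs even in fatal disease.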